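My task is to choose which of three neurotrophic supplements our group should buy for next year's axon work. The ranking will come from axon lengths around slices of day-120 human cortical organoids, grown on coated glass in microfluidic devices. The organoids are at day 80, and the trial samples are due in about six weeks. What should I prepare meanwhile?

I can rank nothing unless the slices stick. It is tempting to cut now, before the cores die, and float the slices until the samples arrive. But after days or weeks afloat, slices fail to attach to coated glass, which would leave me no axons to compare. Fresh slices attach. I will accept some necrosis, since a cortical slice tends to shed its dead middle and sprout from the remaining ring. The organoids stay whole until plating day, when I will cut at 200–250 µm, allow 1–3 hours of incubator recovery, and plate.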